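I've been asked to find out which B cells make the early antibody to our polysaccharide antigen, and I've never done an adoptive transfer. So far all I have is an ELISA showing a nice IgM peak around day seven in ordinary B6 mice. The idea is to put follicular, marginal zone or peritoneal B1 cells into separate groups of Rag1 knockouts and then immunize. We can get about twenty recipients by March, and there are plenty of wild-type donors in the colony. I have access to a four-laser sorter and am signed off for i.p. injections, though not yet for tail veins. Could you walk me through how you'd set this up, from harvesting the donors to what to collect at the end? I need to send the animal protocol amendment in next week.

I'd use five recipients each for follicular, marginal zone and B1 cells, three for PBS, and two for unsorted spleen plus peritoneal cells as positive controls. Splenic subsets should go intravenously, so arrange tail vein training or name a trained colleague now.

- Harvest about 10 to 15 sex-matched B6 donors, confirming yields with a practice sort. Lavage with 5 to 8 ml cold PBS with 2% serum before taking spleens.
- Sort live CD19+ cells: splenic CD93-negative follicular (CD21-intermediate, CD23-high) and marginal zone (CD21-high, CD23-low), and peritoneal B1 (B220-low, CD23-negative, CD43+). Aim for 95% purity.
- Give 500,000 cells in 200 µl PBS, with B1 cells going i.p.
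- Immunize after two weeks with your established dose and route, alongside wild-type mice. Longer waits let follicular cells acquire a marginal zone phenotype.
- Bleed beforehand and on days 4 and 7, since B1 cells make background IgM.
- On day 7, collect spleen and lavage for engraftment and phenotype by flow, and run a splenic IgM ELISpot.

In the amendment, include donors, both injection routes, bleeds, immunization, humane endpoints, a repeat cohort and a transfer interval of up to eight weeks, in case engraftment is slow. Retro-orbital injection under anaesthesia is a useful alternative to list. If B1 cells respond, split them by CD5 next, as B1b cells often dominate polysaccharide responses. In that round, B1a recipients may end up carrying both subsets, which can hide a difference between groups. This varies between labs, so check by counting B1a and B1b cells in every lavage and plotting specific IgM against each count.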